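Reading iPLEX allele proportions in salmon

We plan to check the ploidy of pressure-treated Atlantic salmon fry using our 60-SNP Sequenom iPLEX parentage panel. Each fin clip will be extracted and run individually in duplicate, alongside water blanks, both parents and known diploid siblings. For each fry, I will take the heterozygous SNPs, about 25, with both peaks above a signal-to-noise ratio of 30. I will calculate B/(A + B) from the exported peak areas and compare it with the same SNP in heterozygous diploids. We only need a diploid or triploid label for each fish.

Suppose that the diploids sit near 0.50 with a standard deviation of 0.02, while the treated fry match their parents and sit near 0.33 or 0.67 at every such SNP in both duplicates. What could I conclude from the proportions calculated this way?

Each iPLEX peak area reflects how much of one extension product was made and how well it ionized. Unequal amplification, unequal base incorporation or a salt adduct lying under one peak can therefore shift a proportion without any change in copy number. But those effects should also appear in diploid heterozygotes at the same SNP, and yours sit at 0.50. The treated fry are about eight standard deviations away, at the values expected for AAB and ABB.

Poor template could skew a heterozygote through chance sampling of a few molecules. That would scatter the proportions and make duplicates disagree, rather than place about 25 loci at thirds twice over. Baseline noise is also far too small to explain the shift when both peaks exceed a signal-to-noise ratio of 30.

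Mixed DNA is the more serious alternative, since the instrument cannot tell whether the alleles came from one fish. Carryover between fin clips would repeat in both duplicates and leave the water blanks clean, and a sibling's DNA would still match the parents. Two parts AB tissue with one part AA tissue would even give 0.33. However, that same mixture would give 0.50 wherever both fish were heterozygous, and about 0.17 or 0.83 where only the contaminant was. Relatives share many heterozygous sites, so a mixture is very unlikely to give thirds at every one of your SNPs.

The biological alternatives fit no better. Failed pressure treatment would leave heterozygotes at 0.50, as would diploid development from the mother's genome alone. A mosaic with a substantial diploid share in the fin would give intermediate values. Retention of the second polar body, by contrast, supplies two maternal copies and one paternal copy, so every heterozygous locus must have a two-to-one ratio, whatever recombination occurred.

You can conclude with high confidence that these fry are triploid. The calculation and controls you describe are sufficient for the label you need, so go ahead as planned.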